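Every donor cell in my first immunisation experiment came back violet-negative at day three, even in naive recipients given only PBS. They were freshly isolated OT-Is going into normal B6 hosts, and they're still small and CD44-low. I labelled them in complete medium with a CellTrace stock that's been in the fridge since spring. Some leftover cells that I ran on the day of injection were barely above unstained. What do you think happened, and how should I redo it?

The labelling failed. Your leftover cells were barely stained before injection, and small, CD44-low cells in PBS recipients haven't divided the dye away. The likeliest culprit is the stock, since the reactive ester hydrolyses once moisture gets into the DMSO. Protein in the complete medium will have mopped up much of what remained.

Dissolve a fresh vial in anhydrous DMSO to 5 mM. Wash the cells in protein-free PBS, resuspend at 1 to 10 million per ml, and label at 5 µM for 20 minutes at 37°C in the dark, mixing immediately for a tight peak. Quench with five volumes of complete medium for five minutes, wash twice in PBS, and inject 0.5 to 1 million cells per mouse. If viability suffers, drop to 2.5 µM. Freeze spare stock in desiccated, single-use aliquots at -20°C.

Try this on spare splenocytes first, and always check an aliquot before injecting. You want one sharp peak two to three logs above unstained. If fresh dye still looks dim, check the violet laser and 450/50 detector with beads.

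Immunise the next day and harvest three days later, using the PBS recipients to mark the undivided peak. Meanwhile, donor numbers and CD44 from your first run may still tell you whether the immunisation worked.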